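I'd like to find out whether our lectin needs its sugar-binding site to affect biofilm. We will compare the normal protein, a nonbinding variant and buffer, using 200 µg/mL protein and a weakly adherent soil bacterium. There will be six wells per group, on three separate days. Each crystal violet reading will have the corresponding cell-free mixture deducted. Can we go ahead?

Your conclusion will rest partly on numbers borrowed from wells where nothing grows. A borrowed background is safe only when growth doesn't change it. Otherwise the mismatch enters the result as though it were biology, and repeating the experiment just reproduces it.

Both of your proteins may retain dye, probably by sticking to the plastic, and bacteria may remove or displace some of that material. If both blanks are too large, both proteins will seem inhibitory, and you will conclude that sugar binding is dispensable. If only the normal protein's blank is too large, you will get a convincing but false case for sugar-specific inhibition. I can't predict whether either will happen with your pair.

Go ahead with those wells, but drop the matched deductions. Crystal violet staining can be heavier with protein in sterile medium than with the same protein in a culture, so the two contributions cannot be assumed to add. Look at the raw groups first, and confirm that buffer cultures stand clearly above sterile buffer wells, or you have too little biofilm to detect inhibition. Then use sterile medium with buffer as the single blank, and compare each treatment with the buffer cultures across your three days. Give the sterile staining of each protein its own panel, labelled as an interference control.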